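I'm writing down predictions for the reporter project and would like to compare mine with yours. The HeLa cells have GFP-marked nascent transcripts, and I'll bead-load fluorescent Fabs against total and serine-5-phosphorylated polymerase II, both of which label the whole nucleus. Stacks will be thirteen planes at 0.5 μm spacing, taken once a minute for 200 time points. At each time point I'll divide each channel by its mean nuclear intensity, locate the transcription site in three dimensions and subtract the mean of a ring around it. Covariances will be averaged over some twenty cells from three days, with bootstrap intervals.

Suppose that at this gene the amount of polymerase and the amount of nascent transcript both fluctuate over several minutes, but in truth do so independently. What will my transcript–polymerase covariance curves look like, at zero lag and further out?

Independent fluctuations have zero expected covariance at every lag, however slow they are, so I looked for anything in your procedure that would move both channels together.

Illumination bleaches both labels, and Fab levels can drift after bead loading. Shared decay would create a broad positive covariance, but dividing by each frame's nuclear mean removes most of it, along with laser fluctuations. The ring then removes the diffuse Fab signal. The site holds too little of either label to affect the nuclear mean much, so normalisation should add little coupling.

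The Fabs could also interfere with the polymerase they bind. To create a covariance, though, they would have to make transcript output depend on polymerase fluctuations. Brief binding to a small fraction of the tail repeats is unlikely to do that.

Finally, both spots move together, so focus changes could dim them simultaneously. Your stack and three-dimensional localisation limit this, because the site is at most 0.25 μm from a plane. I would roughly estimate a shared intensity error of 5 to 10%. Against biological fluctuations of perhaps 30 to 50%, that contributes a correlation of a few hundredths, or about 0.1 at worst, mainly at zero lag.

My prediction is that, with each trace's own mean subtracted, both transcript–polymerase curves will be essentially flat around zero, at zero lag and further out, with more scatter at long lags. A tiny zero-lag blip is possible, but there should be no substantial or delayed peak. Each channel's autocovariance will still decay over several minutes.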